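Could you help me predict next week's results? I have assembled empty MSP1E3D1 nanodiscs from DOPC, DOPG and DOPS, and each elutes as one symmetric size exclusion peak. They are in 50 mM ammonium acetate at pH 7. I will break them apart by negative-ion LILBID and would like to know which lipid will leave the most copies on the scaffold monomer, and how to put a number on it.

All three of your lipids have dioleoyl chains, so expect a tie at roughly twenty per monomer. The charge and hydrogen bonding of PG and PS suggest a tighter grip in vacuum, but they bring no extra retention here.

Your discs already look homogeneous. Find a laser energy that releases monomers with resolved adducts, and use it throughout, including for bare MSP1E3D1. Watch for scaffold trimers or tetramers, which can signal poor assembly.

Using full widths at half maximum on a mass axis, compute N = (sample width − bare width) / lipid mass, and compare it with the visible adduct series. My estimate refers to this measure of spread. The true mean comes from the centroid shift divided by lipid mass and may differ. Run independent preparations, because absolute counts are poorly established and differences of one or two may be noise.

If you want a sample that should differ, add dimyristoyl PG, which retains about half as much, and less again on a smaller scaffold. Dimyristoyl or dipalmitoyl PC would remain high.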